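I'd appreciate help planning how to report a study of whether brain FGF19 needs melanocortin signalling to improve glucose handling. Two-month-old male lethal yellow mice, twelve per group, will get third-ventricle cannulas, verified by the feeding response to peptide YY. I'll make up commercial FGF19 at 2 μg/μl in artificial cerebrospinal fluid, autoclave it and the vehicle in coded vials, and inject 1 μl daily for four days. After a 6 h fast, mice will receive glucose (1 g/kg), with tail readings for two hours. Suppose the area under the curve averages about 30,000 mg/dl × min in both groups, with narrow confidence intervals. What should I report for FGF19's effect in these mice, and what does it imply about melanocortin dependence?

Before interpreting matching curves, I need to know that the mice received active FGF19. A bad commercial batch is possible, though fairly uncommon, and the preparation worries me much more. Autoclaving was developed for instruments and heat-stable solutions, and it relies on the material surviving about 121 °C. FGF19 is a folded, disulfide-containing protein whose shape is needed to bind its receptor and β-Klotho. At 2 mg/ml in a salt solution, I would expect it to unfold and aggregate irreversibly. Much of the dose would have to survive for this to be a fair test, and probably almost none will, however good the batch.

The controls would miss this. Peptide YY verifies cannula placement, autoclaving the vehicle does nothing to test protein activity, and narrow intervals only show that an inactive preparation was measured precisely. Agouti does antagonise melanocortin receptors in these mice, but I would expect the same null result in animals with intact signalling.

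I would therefore report only that autoclaved FGF19 did not alter glucose tolerance, with both groups near 30,000 mg/dl × min. That says nothing about native FGF19 or its melanocortin dependence. Since the study is still being planned, I would dissolve the protein aseptically in sterile artificial CSF, using a low-binding 0.22 μm filter if needed, and confirm that the final solution stimulates ERK phosphorylation in β-Klotho-expressing cells. I would also include glucose-intolerant mice with intact melanocortin receptors, such as diet-induced obese animals. Improvement there but not in yellow mice would support dependence.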